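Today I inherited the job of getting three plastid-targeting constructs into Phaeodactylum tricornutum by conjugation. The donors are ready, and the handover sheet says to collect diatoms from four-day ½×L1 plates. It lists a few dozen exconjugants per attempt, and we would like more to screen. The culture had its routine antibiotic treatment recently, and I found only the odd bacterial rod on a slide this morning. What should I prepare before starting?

The growth agar deserves my attention first. My instinct is to keep organic nutrients away from anything with rods in it, especially an alga that lives on light. Following that instinct would cost me twice. With 5% LB in the growth plates, I can expect about double the harvest, and those cells should yield about double the exconjugants even after I equalise the density. Simply concentrating plain-grown cells to the target density would miss the second gain.

I will autoclave 10 g agar in 450 mL water, let it reach 50°C, and stir in 500 mL sterile L1 and 50 mL LB. One batch will serve for growth and mating. After four illuminated days at 18°C, I will examine another slide, resuspend at 5 × 10⁸ cells/mL, and use 200 µL per mating. A few rods are acceptable, whereas heavy contamination would mean cleaning up the stock and comparing media afresh.

The mechanism is unknown and the evidence is slim, so I will also mate one construct with an equal number of plain-grown cells.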